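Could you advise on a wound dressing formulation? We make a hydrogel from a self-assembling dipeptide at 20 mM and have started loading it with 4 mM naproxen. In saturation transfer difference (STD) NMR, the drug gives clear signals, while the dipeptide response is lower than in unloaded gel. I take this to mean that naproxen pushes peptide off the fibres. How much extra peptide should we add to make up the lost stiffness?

Hold off on adding peptide, because the gel may already be stiffer. Displacement assumes a fixed number of sites, whereas fibres can grow by taking in naproxen. Peptide STD can fall through slower release or through a larger dissolved pool.

Prepare loaded and unloaded gels, both at 20 mM peptide. Once intensities plateau, record fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so each component's solid fraction is 1 − visible concentration/total concentration.

Next, look for naproxen in carbon-13 cross-polarisation magic angle spinning spectra, which detect rigid material. Keep the gels wet, since drying precipitates dissolved drug.

Broad drug peaks together with its STD support incorporation. If more peptide is also solid, stiffening is plausible. Sharp peaks matching pure drug, with extra powder diffraction reflections, indicate separate crystals. Weak drug STD without carbon peaks suggests surface contact, which may leave stiffness unchanged. More dissolved peptide would point towards softening.

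These patterns have little testing across gelators, so measure both storage moduli before reformulating, and treat differences near 10% as possible noise.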